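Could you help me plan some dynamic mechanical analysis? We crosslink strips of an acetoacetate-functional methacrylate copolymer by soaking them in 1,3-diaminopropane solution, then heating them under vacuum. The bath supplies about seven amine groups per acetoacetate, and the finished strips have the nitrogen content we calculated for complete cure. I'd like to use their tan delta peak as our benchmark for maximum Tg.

Before adopting that benchmark, cast strips with metered diamine at 1.0, 1.2, 1.6, 2.0 and 2.5 amines per acetoacetate. Your bath favors one-ended attachment, and the unattached end probably cyclizes onto its own enamine. Such six-membered aminals persist through vacuum heating, giving convincing nitrogen figures without tying chains together. Expect the highest Tg near stoichiometry and lower values at large excess, while a long-diamine control should level off. The mechanism is unconfirmed for your copolymer, so compare rubbery storage moduli as well as tan delta peaks, including those of the soaked strips.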